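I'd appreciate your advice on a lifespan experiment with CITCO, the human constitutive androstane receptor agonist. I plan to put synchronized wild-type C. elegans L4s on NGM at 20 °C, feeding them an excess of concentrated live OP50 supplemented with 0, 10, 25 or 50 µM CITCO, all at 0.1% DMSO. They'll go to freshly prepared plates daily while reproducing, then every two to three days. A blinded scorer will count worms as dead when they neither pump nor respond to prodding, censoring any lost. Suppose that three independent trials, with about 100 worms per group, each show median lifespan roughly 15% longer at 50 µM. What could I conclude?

Worms on these plates graze on bacteria that you have already grown and concentrated, so their food supply does not depend on the lawn growing. CITCO could cause dietary restriction by slowing bacterial growth only if food became limiting, which is unlikely with an excess replenished every one to three days. DMSO is matched, scoring is blinded, and three trials of about 100 worms per group can readily resolve an effect this size.

You could conclude that 50 µM CITCO reproducibly extends median lifespan by about 15% in wild-type worms fed live OP50 at 20 °C. Report each trial's survival curves and log-rank test. Identifying the target responsible would be a separate experiment.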